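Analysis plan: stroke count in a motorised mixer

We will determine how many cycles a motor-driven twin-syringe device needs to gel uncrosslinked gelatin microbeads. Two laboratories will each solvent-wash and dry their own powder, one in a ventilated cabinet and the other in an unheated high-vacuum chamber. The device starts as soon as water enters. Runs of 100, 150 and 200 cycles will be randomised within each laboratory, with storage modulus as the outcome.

A pooled curve would probably overstate the cycles needed for one powder and understate them for the other, while a site term would make the gap look like a difference between machines. High vacuum slows bead hydration without any heat, and shear bonds only hydrated beads, whether a hand or a motor supplies it.

The primary analysis will therefore use powder that both sites have air-dried to stable mass for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Each batch should absorb a 20 µL water droplet in roughly one second. We will model log modulus against cycle count, with laboratory as a block.

Existing vacuum-dried stock will stand in water for 60 minutes before the motor starts and will be analysed separately. Because support for the drying effect is limited to one gelatin, three rested runs will be compared with three immediate runs at 100 cycles. Restored stiffness will be attributed to hydration. Bead diameter and trapped air will be matched throughout, since either can shift the modulus severalfold.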